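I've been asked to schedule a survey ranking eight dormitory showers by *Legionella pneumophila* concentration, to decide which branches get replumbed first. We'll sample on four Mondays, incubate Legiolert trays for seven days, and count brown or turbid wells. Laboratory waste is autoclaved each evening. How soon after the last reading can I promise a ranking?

The ranking rests on one identifying rule, applied to eight communities that nobody has catalogued. Such rules admit whatever else happens to meet them. In mouse colon, the standard markers for dendritic cells also collect certain macrophages, a different immune cell, and the count rises.

My equivalent would be another bacterium living in one shower. It could saturate that shower's trays on all four Mondays while the others read truly, and we'd replace the wrong branch first.

So the deadline must allow for confirmation, and trays can't go out with the evening's waste. After each reading I'll book BSL-2 time to sample random large and small positive wells from every tray for species-specific PCR. Any failure means testing that tray's remaining positives and recalculating. I'll promise the ranking after time for both PCR rounds.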